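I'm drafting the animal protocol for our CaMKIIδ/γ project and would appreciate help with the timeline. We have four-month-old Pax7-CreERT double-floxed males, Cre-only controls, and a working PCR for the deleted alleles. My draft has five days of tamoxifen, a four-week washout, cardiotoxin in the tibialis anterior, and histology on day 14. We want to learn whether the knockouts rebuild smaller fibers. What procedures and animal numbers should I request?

Above all, request two injuries to the same muscle, and take your main measurement after the second. Satellite cells that stay quiescent can carry CaMKII three months or longer after tamoxifen, while the surrounding fibers retain functional genes. Your draft could therefore miss a real effect even with a longer washout. The first injury should dilute that supply as cells multiply and rebuild the fibers from recombined nuclei.

Put every genotype through this sequence:

1. Administer tamoxifen daily for six days, then once a week through week 8. Pilot this, because the regimen was developed for four-week-old mice.
2. Deliver the first cardiotoxin injection at week 8, and leave eight weeks for healing.
3. At week 16, prepare myoblasts from the healed muscles of a dedicated cohort and immunoblot for CaMKII alongside controls. Your PCR cannot substitute for this. If protein remains, investigate incomplete recombination and fibroblast contamination before proceeding.
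4. Differentiate some of those cells and tally nuclei in each myotube. Deficient cells should manage two or three nuclei but rarely form large myotubes, which a fusion index may miss.
5. Section additional week-16 muscles for fiber size and Pax7-positive cell number, so you can recognize deficits left by the first repair.
6. When the blot confirms loss, reinjure the remaining animals. Collect at about week 18, 14 days afterward, and quantify fiber area across complete sections.

Ask for six to eight mice per genotype for that endpoint, plus the pilot and week-16 animals. Plan around fibers being a little over a tenth smaller, although the evidence is sparse and male tibialis anterior may respond differently. Persistence itself is only provisionally established, and this schedule has not been tested directly against shorter or single-injury ones, so blot fresh satellite cells during your pilot.

Finally, word your aim in terms of regenerative fiber growth. Both fibers and stem cells will carry the deletion, so this experiment cannot assign a defect to stem cells alone.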